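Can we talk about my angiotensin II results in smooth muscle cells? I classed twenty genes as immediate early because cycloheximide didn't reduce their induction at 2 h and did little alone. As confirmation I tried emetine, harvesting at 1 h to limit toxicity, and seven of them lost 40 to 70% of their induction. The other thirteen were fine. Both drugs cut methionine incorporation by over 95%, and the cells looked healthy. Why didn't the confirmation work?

It probably did work, and the earlier harvest exposed a dependence on new protein that you missed at 2 h. Cycloheximide activates stress kinases and prevents synthesis of feedback repressors, so RNA can keep accumulating and hide an early deficit, even when the drug does little alone. Resistance at 2 h therefore doesn't establish an immediate early gene. With translation equally blocked and the cells healthy, neither incomplete inhibition nor toxicity is a good explanation.

First check what you compared the emetine samples with. If it was angiotensin II alone at 2 h, the seven may simply be slower primary genes that are still rising at 1 h. If the control was time-matched, the loss is real, and I'd expect cycloheximide to cause it too at 1 h. Less likely is a drug-specific effect on signalling, either emetine dampening it or cycloheximide boosting it.

To separate these, run no inhibitor, cycloheximide and emetine side by side, each with and without angiotensin II, at 0.5, 1 and 2 h. Use the same 30 minute pretreatment, and measure the seven plus a few of the thirteen with exonic and intronic primers.

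If the drugs agree at each time, timing explains it. Preserved mRNA with reduced intronic signal means stabilisation is masking partial dependence on protein synthesis. If only emetine reduces induction, use puromycin as a tiebreaker and check ERK phosphorylation. Meanwhile, keep the thirteen as immediate early, provided 1 h is near their first rise. If your control was time-matched, call the seven probable secondary response genes, since partial loss suggests only that full induction needs new protein.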